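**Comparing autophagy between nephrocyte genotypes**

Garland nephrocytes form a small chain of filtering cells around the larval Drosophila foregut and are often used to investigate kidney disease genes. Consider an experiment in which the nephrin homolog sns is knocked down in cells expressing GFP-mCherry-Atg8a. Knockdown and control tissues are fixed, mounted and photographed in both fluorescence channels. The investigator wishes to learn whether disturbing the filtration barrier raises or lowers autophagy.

In these cells, weaker whole-cell GFP indicates greater autophagy. The reporter is apparently consumed so swiftly that it yields neither prominent autophagosomes nor reliable mCherry. Puncta counts can consequently order genotypes the wrong way round, and color ratios should be avoided.

Rear all genotypes at one temperature, with the same driver and UAS transgene count. Include neutral, Tor and Atg5 RNAi controls, and image everything at fixed settings that capture both extremes of brightness. Outline entire cells at a consistent depth and measure their mean GFP after background subtraction. Using one cell selection rule, obtain an average for each of five to ten larvae per genotype, then calculate:

Relative GFP = animal mean / mean of neutral control animals.

Compare genotypes with animals as replicates. Ratios below one point to increased autophagy, and ratios above one to reduced autophagy.

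Results vary among laboratories, so first establish that Tor depletion reduces the signal and Atg5 depletion increases it. Changes in cell size or protein synthesis can mimic either effect, and important findings require confirmation by electron microscopy.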